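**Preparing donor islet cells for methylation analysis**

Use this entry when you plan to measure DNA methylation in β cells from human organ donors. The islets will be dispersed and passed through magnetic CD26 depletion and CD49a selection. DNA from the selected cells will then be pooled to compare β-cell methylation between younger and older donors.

Pooled DNA represents every cell collected. With one embryonic stem cell line and protocol, δ cells can form approximately a sixth of this sort's product. Laboratories report differing outcomes, and donor islets cannot be presumed exempt.

1. Stain input and selected cells for insulin, somatostatin and nuclei, because glucagon and SLC18A1 do not identify δ cells.
2. Run a no-primary control to reveal background.
3. Tally somatostatin-only cells across several hundred nuclei, examining clumps because touching cells can look double-positive.
4. If their share could affect methylation values, record it and label the DNA β-enriched, since their DNA is included.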